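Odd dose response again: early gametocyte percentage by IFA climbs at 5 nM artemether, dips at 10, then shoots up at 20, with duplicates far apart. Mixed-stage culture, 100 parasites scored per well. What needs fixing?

Fix the counting first, because 100 parasites per well is too few to establish that shape. At a true 5%, you could easily score anywhere from 1 to 10 positives, enough to explain both the dip and the scattered duplicates. In order of priority, I'd change these things:

1. Score more cells. Aim for about 100 positives per condition, usually 1,000 to 2,000 parasites or more, which brings relative counting error to about 10%. Code the slides and choose fields in DAPI so bright gametocytes don't attract your eye.

2. Change the denominator. The jump at 20 nM may simply reflect dead asexuals, leaving gametocytes as a larger share. Record gametocytes and healthy asexuals per red cell, with pyknotic forms tallied separately.

3. Synchronise the culture. Stages differ in both drug sensitivity and conversion response. Use Percoll followed by sorbitol about five hours later, then give trophozoites a three-hour pulse at around 1% parasitaemia and wash. Two sorbitol treatments will do if Percoll isn't practical.

4. Time the readout from reinvasion. Count the new rings, add heparin at 20 U/mL to block further rounds, and stain about 48 hours later. Divide gametocytaemia by ring parasitaemia, allowing for treated wells reinvading late. A pretreatment smear shows how many gametocytes were already there.

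5. Tighten the dosing. Make fresh dilutions, match the solvent across wells, and keep the cell suspension mixed while plating.

Before setting up again, recount your existing slides, including the untreated control, against red cells. If the duplicates converge and the dip disappears, it was sampling. If the 20 nM rise vanishes per red cell, selective killing is the likely explanation. If duplicates still disagree, look at pipetting and patchy staining.

Then run three independent experiments with twofold steps from 2.5 to 40 nM. I'd only believe the dip if it returned at the same dose each time.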